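How much can you conclude when two purified things refuse to bind?

Mix trimers of gephyrin, a scaffold at synapses, with a trimmed form of its partner collybistin, and no complex survives a sizing column. Supply brain lipids and they assemble, probably because gephyrin can then make a necessary contact with itself.

Or try soaking up HIV-neutralising antibodies from plasma with one isolated envelope subunit. Those directed at a particular sugar site often stay behind, and the site is wrongly dismissed. They may prefer the complete envelope, or the subunit may carry different sugars.

The mechanisms may differ, but each time a convenient preparation gives a no that a fuller system overturns. Now try this.

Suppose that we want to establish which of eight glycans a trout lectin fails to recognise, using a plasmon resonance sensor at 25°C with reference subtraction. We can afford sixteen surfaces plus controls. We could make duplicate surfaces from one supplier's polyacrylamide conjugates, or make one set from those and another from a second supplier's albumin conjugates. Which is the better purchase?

Our immobilised conjugate is the counterpart of that lone subunit, or of gephyrin without lipid. If it displays a sugar awkwardly, the duplicate will too, and we'll confidently describe a lectin as fussier than it is.

Take the second option. On plates, a glycan can bind on one carrier and look negative on the other, possibly through poor access. On a sensor that's a suspicion, which this comparison tests. And don't treat albumin as you would brain lipid, as the known cure, because neither carrier is established as better. Reference each surface against its own glycan-free carrier. Proving that the conjugate is on the chip doesn't prove that the lectin can reach it, so before you report non-binding, require failure on both carriers at 4°C as well as 25°C, and check cells that display those glycans naturally.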